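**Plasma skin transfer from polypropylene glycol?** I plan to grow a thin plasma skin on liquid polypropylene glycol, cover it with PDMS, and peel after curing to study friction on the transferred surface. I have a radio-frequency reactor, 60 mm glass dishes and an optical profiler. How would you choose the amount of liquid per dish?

**Best answer:** Think about the moment when your floating coating receives its backing. Liquid flows away under a load, so a weak, corrugated coating may need solid contact beneath its valleys to stay whole.

That is the likely reason why PEG-400 skins transfer from layers 20–30 μm deep but fail above roughly 50 μm. Your glycol may behave similarly, in which case you would be measuring friction on plain silicone.

Choose the amount by a depth series, since the PEG numbers may not carry over. Profile a trial skin and start below half its peak-to-valley height. Flood activated, preweighed dishes, drain them inverted under vacuum for different times, and reweigh. Depth in micrometres is 10,000 × mass/(density × area), using grams and centimetres. Adopt a depth at which the skin closes and the rinsed cast shows the coating's infrared bands.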